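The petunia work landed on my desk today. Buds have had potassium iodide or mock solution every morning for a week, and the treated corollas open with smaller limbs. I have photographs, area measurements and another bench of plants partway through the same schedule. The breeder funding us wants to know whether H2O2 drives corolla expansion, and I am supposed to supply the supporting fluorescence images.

I should stain for superoxide as well as H2O2. Repeated iodide makes mature Arabidopsis petals brighter with the superoxide dye dihydroethidium (DHE), even as their H2O2 signal drops. If petunia does likewise, a peroxide image alone would hide half of what we changed. The effect is not consistent across labs or tissues, so I need to establish its direction at our dose.

Matched pieces of mature limb will spend 30 minutes in either 40 µM DHE or 10 µM CM-H2DCFDA, made up in 50 mM phosphate at pH 7.4. The latter get three rinses. Extra buds given 5 mM n-propyl gallate will show whether DHE dims when superoxide is scavenged.

Anticipating brighter DHE after iodide, I will choose that gain on treated tissue and the peroxide gain on mock, check for saturation, and hold both constant. Then I will calculate background-corrected treated/mock ratios. A DHE ratio above one means I cannot tell the breeder that peroxide loss alone shrank the limbs, although it would not prove that superoxide did.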